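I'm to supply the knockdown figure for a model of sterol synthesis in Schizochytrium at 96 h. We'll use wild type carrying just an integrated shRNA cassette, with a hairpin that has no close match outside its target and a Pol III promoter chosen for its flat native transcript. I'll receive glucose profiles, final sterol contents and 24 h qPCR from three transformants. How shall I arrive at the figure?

Colleagues will ask about off-target silencing, but the lack of close matches makes that a lesser concern.

What bothers me is the three-day gap between measurement and use. Holding a suppressive condition constant doesn't guarantee that living things stay suppressed. Young female flies kept in cold, short days have little yolk at three weeks, then make it again without rewarming, probably because their arrest weakens.

My promoter is the unchanging cold, and target mRNA is the yolk. If I copy the early number forward, I'll give the enzyme too little capacity and might invent a bypass to explain the sterol.

I can't get the size from flies. Schizochytrium itself is known to lose knockdown over a run despite flat promoter transcripts, perhaps because it lacks the RNA-dependent RNA polymerase that amplifies silencing. Supplying one wins back around 20% at 96 h, an indirect guide. For moderate or strong knockdown I'll subtract 20 points, and for weak knockdown divide by 1.2. I'll label the figure an estimate, try losses of 5–35 points, and request a 96 h measurement if the conclusions shift.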